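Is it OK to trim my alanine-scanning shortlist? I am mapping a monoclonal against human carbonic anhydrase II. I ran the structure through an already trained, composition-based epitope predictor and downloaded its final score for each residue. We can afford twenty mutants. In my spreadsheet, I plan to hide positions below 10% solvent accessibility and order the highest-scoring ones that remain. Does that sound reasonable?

Yes, go ahead. Excluding buried residues hurts when you are building the log-odds background for a spatially summed predictor judged over all residues. It strips out surface-versus-core information that an exposure term cannot fully replace. Your predictor is already trained and its scores are final, so hiding rows changes neither its table nor its sums. You are simply choosing reachable positions, which also avoids core mutations that could abolish binding by disrupting the fold. Order your top twenty exposed candidates, and check that any mutants that lose binding still fold properly.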